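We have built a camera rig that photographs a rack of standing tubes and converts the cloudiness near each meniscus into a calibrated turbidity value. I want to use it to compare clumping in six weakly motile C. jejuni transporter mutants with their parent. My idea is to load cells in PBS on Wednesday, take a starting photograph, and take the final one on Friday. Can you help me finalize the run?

Change the suspension medium first. A camera can only record a difference that develops in the tubes, and cells with partly impaired flagella may settle normally in PBS or plain Mueller-Hinton (MH) broth. MH broth with 0.002% Tween-20 can bring the difference out.

Load triplicate glass tubes with 5 mL of cells in MH broth at OD600 1.0, adding 10 µL of 1% Tween-20 to each. Include the parent, an aflagellate control and medium blanks. Keep the rack still, in air at room temperature.

Make Thursday's 24-hour photograph your primary measurement, because slower strains may look like the parent by Friday. Score each tube as 100 × (starting turbidity − later turbidity) / starting turbidity. Take earlier frames too, in case everything clears quickly.

This recipe is not established for your genes or your rig. Pilot PBS and plain broth beside it, calibrate for each liquid, and check spare tubes with a spectrophotometer. Then repeat under fixed conditions, report every medium, and follow up with complementation and flagellar counts.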